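Halving a ration of heat-killed bacteria can stop nematode larvae from reaching adulthood, although they mature on live bacteria diluted much further. Heating probably destroys nutrients that they need. Food can therefore be visibly present while some unmeasured part of the diet sets the limit on performance.

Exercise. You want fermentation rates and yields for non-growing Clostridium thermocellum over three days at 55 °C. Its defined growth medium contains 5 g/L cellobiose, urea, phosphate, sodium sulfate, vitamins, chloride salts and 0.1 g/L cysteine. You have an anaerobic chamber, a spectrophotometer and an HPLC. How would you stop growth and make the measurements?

Solution. Stopping growth through the medium means reducing a diet, and a careless reduction can disable more than was intended. Cellobiose, like the dead bacteria, is the visible food, while nitrogen is the easily overlooked requirement. Omitting urea does halt growth, but fermentation then stalls after about a day with half the sugar remaining, possibly because pyruvate-forming enzymes rely on ammonium. You would underestimate the cells.

The larvae can just be fed more, whereas these cells must go short of something. Experience with this species, though limited, favours sulfur. Wash cells anaerobically into medium with normal urea, no sodium sulfate and 0.01 g/L cysteine, at an OD600 of 0.6 to 0.7. Start timing at the plateau, about one doubling later. Calculate yields and rates from moles of cellobiose consumed minus half the moles of glucose released. Tabulate rates by interval, because they decline rapidly at this temperature.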